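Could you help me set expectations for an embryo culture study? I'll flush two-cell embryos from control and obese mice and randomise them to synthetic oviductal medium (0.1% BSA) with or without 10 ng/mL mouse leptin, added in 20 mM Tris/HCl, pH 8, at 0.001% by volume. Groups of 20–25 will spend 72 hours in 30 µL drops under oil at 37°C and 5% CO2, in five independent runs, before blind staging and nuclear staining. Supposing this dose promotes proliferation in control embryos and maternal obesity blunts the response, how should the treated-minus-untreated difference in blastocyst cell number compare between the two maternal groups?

A two-cell embryo leaves the oviduct, experiences a brief change in temperature and pH during flushing and sorting, and then settles into a warm, bicarbonate-buffered drop. Both treatment arms share that disturbance. The treated embryo additionally meets leptin and its solvent.

Tris could in principle harm it by shifting pH or entering cells as a weak base. However, 0.001% by volume is a 100,000-fold dilution, giving 0.2 µM Tris. Such effects would require something approaching millimolar concentrations, thousands of times higher, and the medium's roughly 25 mM bicarbonate overwhelms the addition. The embryo effectively experiences no solvent change.

Over the following hours, leptin might be lost to plastic, the oil interface or uptake. Loss would have to be extensive to remove the stimulus, but BSA is present in a roughly 100,000-fold excess by mass and competes for surfaces. Each drop holds 0.3 ng of leptin, roughly ten billion molecules, which is ample for 25 embryos. The dose is also stipulated to work in controls.

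The embryo then compacts and cavitates, reaching the expanded or hatching blastocyst stage by about 72 hours. One from an obese mother has by then spent three days away from her, so its altered responsiveness might fade. Recovery would have to be early and nearly complete to erase the contrast, which would contradict the supposed blunting. Nuclear counts also record accumulated divisions, so an early proliferative advantage remains visible even if signalling has subsided by fixation.

The treated-minus-untreated difference in cell number should therefore be positive in control embryos and smaller in embryos from obese mothers, approaching zero if blunting is complete. The relevant comparison is the interaction between maternal group and leptin, since untreated baselines may differ. The Tris gives no reason to change that expectation.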